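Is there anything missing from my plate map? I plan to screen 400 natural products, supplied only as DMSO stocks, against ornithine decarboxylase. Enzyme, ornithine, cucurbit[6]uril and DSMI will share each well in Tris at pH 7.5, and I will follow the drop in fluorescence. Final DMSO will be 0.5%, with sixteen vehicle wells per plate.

You need a second plate. At 0.5%, DMSO dims the cucurbit[6]uril-DSMI complex enough to wipe out most of your assay window, and no number of vehicle wells will restore it. Aqueous stocks would solve this, but you only have DMSO ones. Run the reactions without reporter, using enough enzyme and ornithine for product to remain detectable after dilution. Move timed 2 µL samples into 198 µL of 0.66 µM host and 4 µM DSMI, leaving 0.005% DMSO. Read after more than 10 minutes in darkness, and start screening once your Z-factor exceeds 0.5.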